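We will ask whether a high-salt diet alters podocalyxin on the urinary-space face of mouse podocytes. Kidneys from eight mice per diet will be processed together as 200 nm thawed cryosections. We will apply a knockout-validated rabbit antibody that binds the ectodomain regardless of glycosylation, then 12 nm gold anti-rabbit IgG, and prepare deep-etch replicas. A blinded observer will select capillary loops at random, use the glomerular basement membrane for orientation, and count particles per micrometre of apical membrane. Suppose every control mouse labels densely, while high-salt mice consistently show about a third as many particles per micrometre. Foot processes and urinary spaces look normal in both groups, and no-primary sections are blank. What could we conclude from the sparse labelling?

A threefold difference that holds across eight mice per diet is unlikely to be sampling noise, with the mouse as the unit of comparison. Joint processing, random loop selection and blinding leave little room for batch or observer effects. Dense control labelling shows that the reagents work, while knockout validation and blank no-primary sections support specificity.

The diet could still change how readily podocalyxin is detected. Altered sialylation is an obvious possibility for this protein, but the antibody binds regardless of glycosylation. Effacement or swelling could spread the same protein over more membrane or confuse identification of the apical face, but the foot processes look normal and the basement membrane fixes orientation.

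Access deserves more thought. A 12 nm gold conjugate penetrates fixed material poorly, yet can reach membrane through the depth of a section where it borders open urinary space. If high salt collapsed those spaces or filled them with leaked, cross-linked protein, labelling could retreat to the cut surface with no loss of antigen. Deep-etch replicas should reveal such narrowing or filling, however, and the spaces look normal in both groups. An invisible coating that blocks two thirds of the labelling is conceivable, but nothing here suggests one.

Gold does not count molecules one for one. Crowding in densely labelled controls would tend to compress the difference, so it would not explain this result, although it makes the exact ratio less secure. The antibody also reports only the ectodomain at the surface being scored. Reduced synthesis, internalisation and shedding could all lower that signal, and these counts cannot separate them or distinguish a direct salt effect from one mediated by blood pressure.

I would conclude, with fairly high confidence, that the high-salt diet substantially lowers the density of podocalyxin ectodomain on the urinary-space face of podocytes, without evident change in foot-process structure. I would report roughly one third of control labelling, showing each mouse's value and making no claim about total protein or mechanism. That conclusion needs no additional experiment.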